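Proliferation assays on purified rat beta cells are meant to identify compounds that make these insulin-producing cells divide. A glucocorticoid works if started within three days of serum-free culture, yet can appear inactive if started on day six, although the cells remain alive. The reason is unknown. More generally, a negative result can arise from how material was kept.

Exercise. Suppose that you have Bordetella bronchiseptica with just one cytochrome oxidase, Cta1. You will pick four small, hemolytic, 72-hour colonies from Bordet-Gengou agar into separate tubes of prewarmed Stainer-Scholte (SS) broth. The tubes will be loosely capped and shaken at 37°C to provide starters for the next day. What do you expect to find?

Solution. Notice that the cells are prepared in one setting and must perform in another. Being alive does not guarantee being ready, because the effects of earlier conditions take time to fade, if they fade at all. Three days on the plate stand in for the beta cells' wait, and fresh broth for the stimulus to divide.

The analogy raises the possibility of failure, and experience with this strain supplies the answer: expect no growth. Recording a respiratory growth defect would resemble calling the glucocorticoid inactive.

The established remedy here is a different plate, rather than an earlier start. After growing on SS agar, the mutant multiplies in SS broth much as wild type does, though no one knows why. Restreak once on supplemented SS medium set with about 1.5% agar, check daily at 37°C, and pick your four colonies from that. Send any wild-type control along the same route.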